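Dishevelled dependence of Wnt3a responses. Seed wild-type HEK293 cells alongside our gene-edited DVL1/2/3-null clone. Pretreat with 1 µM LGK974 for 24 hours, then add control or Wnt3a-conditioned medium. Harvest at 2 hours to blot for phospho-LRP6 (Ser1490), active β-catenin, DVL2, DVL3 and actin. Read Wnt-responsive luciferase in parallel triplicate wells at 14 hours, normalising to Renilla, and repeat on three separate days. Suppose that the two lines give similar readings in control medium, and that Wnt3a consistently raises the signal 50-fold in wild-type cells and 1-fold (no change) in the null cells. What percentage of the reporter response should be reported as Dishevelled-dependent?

I first need to define the response, which is the increase over control medium. Wild-type cells go from 1 to 50, a gain of 49 baseline units, while the null cells stay at 1 and gain nothing. Because the baselines are similar, I can compare these gains directly, and a high resting signal isn't concealing induction in the null line.

Could editing have damaged something else in this clone? Repeating on three days wouldn't reveal that, since it is the same clone each time. But to change my answer, Wnt3a would have to drive a substantial response without any Dishevelled, and an unintended lesion would have to erase that response completely. Dishevelled is a core link between Frizzled and inhibition of the β-catenin destruction complex, so removing all three paralogues is already expected to abolish induction. An additional crippling lesion is possible, but it is unlikely and would have little or no remaining response to hide. Restoring induction with low-level DVL expression would formally confirm the attribution, though I don't need that to do this calculation.

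I also wonder whether LGK974 could suppress the response I want to measure. It blocks Porcupine, and hence secretion of the cells' own Wnts, but the added Wnt3a is already lipidated. The 50-fold induction in identically treated wild-type cells shows that it isn't a problem. At 2 hours, I would expect the null cells to lack DVL2 and DVL3 and show little or no rise in active β-catenin.

I would report 100% of the detectable Wnt3a-induced reporter response as Dishevelled-dependent under these conditions, calculated as 100 × [1 − (1 − 1)/(50 − 1)]. Comparing 1 with 50 directly would give 98%, but that wrongly counts the unstimulated baseline as a residual response.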